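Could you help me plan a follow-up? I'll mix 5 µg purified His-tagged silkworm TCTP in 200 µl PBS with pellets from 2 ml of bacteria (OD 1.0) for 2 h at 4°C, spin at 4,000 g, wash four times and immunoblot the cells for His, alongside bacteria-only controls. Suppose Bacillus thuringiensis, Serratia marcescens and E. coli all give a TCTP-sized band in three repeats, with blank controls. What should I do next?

Let's follow a TCTP molecule through the tube. It spends two hours at 25 µg/ml, roughly 1 µM, in cold PBS among roughly a billion bacteria. These are gentle conditions for a small, soluble protein. The cells largely stop growing and should mostly stay intact, although Bacillus can lyse somewhat in buffer. A full-sized band would also show that bacterial proteases haven't destroyed the retained protein.

Could our molecule survive the washes merely by sitting between cells? Suppose we leave 10 µl each time and resuspend in 500 µl. The first spin leaves about 250 ng, and four fiftyfold dilutions reduce that to well under a picogram. We would need roughly a nanogram for a convincing band, so carryover is far too small. Loosely attached molecules also meet fresh buffer four times, so washing is more likely to lose weak binding than to create it.

Our molecule could instead stick to the tube or join an aggregate, and bacteria-only controls wouldn't reveal that. Only a small fraction would be needed, but TCTP is normally very soluble, and 4,000 g collects only large aggregates. Cell association is the likelier explanation, and we can check it cheaply by pre-spinning the protein, moving the cells to a fresh tube at the last wash, and including TCTP without bacteria.

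We would therefore read this as TCTP binding both Gram-positive and Gram-negative bacteria, and next ask what it recognises. Alongside those checks, let's run an unrelated His-tagged protein to establish specificity, then preincubate TCTP with graded amounts of peptidoglycan, lipopolysaccharide or lipoteichoic acid and look for competition, confirming any hit by direct binding. We can then test function by comparing haemocyte uptake of TCTP-coated and uncoated fluorescent bacteria at rearing temperature, quenching external fluorescence so that we count only internalised cells.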